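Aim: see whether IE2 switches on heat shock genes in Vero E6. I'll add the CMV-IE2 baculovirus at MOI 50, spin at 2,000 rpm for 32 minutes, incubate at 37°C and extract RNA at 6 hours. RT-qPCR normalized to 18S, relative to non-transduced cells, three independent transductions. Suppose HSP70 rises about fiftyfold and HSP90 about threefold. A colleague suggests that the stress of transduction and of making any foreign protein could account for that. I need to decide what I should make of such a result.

Your transduced cells differ from the reference in more than IE2. They also receive virions, inoculum medium, a load of foreign protein and, unless you treat both plates alike, a spin. None of that cancels against untouched cells, so your colleague's question is fair. What matters is whether it could produce fiftyfold.

Baculovirus enters mammalian cells without replicating and is generally well tolerated at this MOI. Vero cells also cannot make type I interferon, which removes one amplifier of the response to the vector. At six hours, CMV-driven protein is only beginning to accumulate, and an ordinary protein at that level is unlikely to overwhelm the chaperones. As a rough estimate, I would expect anything from no change to a few-fold rise in HSP70 from these causes. Even a fivefold background would leave a tenfold effect to explain, and IE2, a strong transcriptional activator, is a good candidate. Brief centrifugation is similarly mild, provided the centrifuge does not overheat the plate.

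Normalization is unlikely to mislead you either. The 18S pool is large and turns over slowly, so it should barely move in six hours, whereas fiftyfold is about 5.6 cycles. Threefold is only about 1.6 cycles, however, so a modest vector effect could account for a meaningful share of the HSP90 change.

I would read the result as strong HSP70 induction that is very probably due to IE2, with generic stress contributing little. The smaller HSP90 rise fits its high basal expression, though its attribution is less secure. Report both values as relative to non-transduced cells, and include a CMV-GFP baculovirus at the same MOI, inoculum volume and spin to measure the IE2-specific share. I expect that control to stay near baseline. The result would not yet tell you whether IE2 acts directly at the promoters or through HSF1 activation.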